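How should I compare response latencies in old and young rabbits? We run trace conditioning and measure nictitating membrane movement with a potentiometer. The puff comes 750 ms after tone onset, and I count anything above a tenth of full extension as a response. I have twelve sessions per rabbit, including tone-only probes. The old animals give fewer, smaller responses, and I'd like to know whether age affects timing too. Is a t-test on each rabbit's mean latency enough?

Put each trial's amplitude into your main timing model, and look at amplitude against latency before interpreting any age effect.

A low cutoff lets through small movements unrelated to the tone. These account for more of the detections in animals that learn poorly. If their share is f, the mean moves by f × (random mean − true mean), usually toward the center of your search window. Your t-test could therefore flag both onset and peak even if learned responses are timed identically.

1. Take probes with a steady baseline and a movement above your cutoff. Extract onset, peak time and amplitude. Search past 750 ms, bearing in mind that extra time admits extra stray movements.

2. Draw the plot for each age. Look for large responses peaking near 750 ms and small ones strewn everywhere. Compare with session one, when little preferred timing is expected, and run your detector on stimulus-free stretches to see how often your rig gives false detections.

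3. Fit `latency ~ age_group + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)`, once for onset and once for peak. This step matters most. Don't center amplitude within rabbit or age, as that leaves the age difference unadjusted. Use a spline if the relationship curves, and distrust the fit if the ages share little of their amplitude range.

4. Refit without amplitude, then with a cutoff above the scattered movements, chosen blind to age. A gap that disappears with adjustment or the higher cutoff may reflect weak learning. One that survives among large, similarly sized responses supports a timing deficit.

5. Compare each rabbit's latency coefficient of variation (SD/mean) at both cutoffs, since adjusting means leaves the extra scatter in place.

6. Report frequency, amplitude and adjusted timing separately, with confidence intervals. Include the unadjusted estimate, because adjustment can conceal an age effect acting on both size and timing.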